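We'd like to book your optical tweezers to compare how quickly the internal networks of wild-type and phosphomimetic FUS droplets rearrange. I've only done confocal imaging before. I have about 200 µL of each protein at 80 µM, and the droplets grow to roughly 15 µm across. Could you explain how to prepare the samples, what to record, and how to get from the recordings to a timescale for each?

I'd trap a bead inside each droplet, oscillate it, and fit the elastic modulus G′ and viscous modulus G″ to get the slow relaxation time. Your droplets are big enough, and your stocks should cover about 40 samples of 20 µL at 20 µM. Book a pilot day, then three days measuring both variants.

Spin the stocks to remove aggregates, then induce droplets as you do for confocal, with identical buffers. Include 1 µm carboxylated polystyrene beads beforehand, titrated to about one per droplet. Seal each sample in a PEG-passivated chamber made from a slide, double-sided tape and a #1.5 coverslip. Note the mixing time and measure at matched ages, say 20 to 45 minutes, because FUS ages, and the variants may do so differently.

Hold a lone bead mid-droplet, at least 4 µm from any surface, using low power to limit heating. Record two minutes of thermal motion, then oscillate the trap by 50 to 100 nm from 0.1 to 100 Hz, with five frequencies per decade and at least ten cycles each. Halve the amplitude once to check that the moduli don't change. Save trap position, bead position, force, bead size and temperature, aiming for ten droplets per variant per day.

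Calibrate inside the droplet by combining the thermal and driven recordings, since a buffer calibration won't transfer. The amplitude ratio and phase lag between force and bead displacement then give G′ and G″. Fit both together to two Maxwell modes, each with a viscosity η and time τ, or one mode if that suffices. With ω = 2πf and f in hertz:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

The slower time, τ₁, is usually read as network rearrangement. Check that 1/τ₁ lies within your ω range, and compare variants by τ₁, bootstrapping over independent samples. The common shortcut, 1/ω where G′ crosses G″, can track faster conformational motion instead and misrank your variants.

Fresh FUS may be too fluid to show a crossover, but the fit doesn't need one. If G′ is too weak to fit, compare viscosities, from G″/ω at low frequency. Trap-driven fusion is a useful bead-free fallback, although it measures viscosity relative to surface tension.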